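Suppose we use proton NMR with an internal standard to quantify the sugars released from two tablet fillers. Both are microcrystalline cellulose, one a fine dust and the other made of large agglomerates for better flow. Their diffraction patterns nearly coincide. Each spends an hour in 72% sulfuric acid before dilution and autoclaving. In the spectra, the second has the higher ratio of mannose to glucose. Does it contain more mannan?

We cannot tell yet, because the spectrometer sees only what dissolved. Large agglomerates can survive that hour and withhold glucose, and diffraction won't warn you. So ball-mill the filler, dry it, and swell it for four hours at room temperature beside a one-hour portion. Extra glucose with unchanged mannose and xylose exposes incomplete hydrolysis. Those minor sugars generally tolerate the wait, but the evidence is narrow, so watch for declining xylose. Then compare your corrected polymer total with what you weighed, and report the gap. A few percent may persist.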